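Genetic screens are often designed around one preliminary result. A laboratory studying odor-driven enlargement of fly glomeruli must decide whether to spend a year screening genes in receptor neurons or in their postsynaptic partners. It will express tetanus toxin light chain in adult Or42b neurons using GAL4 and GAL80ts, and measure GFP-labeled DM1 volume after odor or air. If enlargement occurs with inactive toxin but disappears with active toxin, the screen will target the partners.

The choice of screen is only as sound as the health of the silenced axons. Prolonged induction at 30°C, particularly in young adults, can produce enough toxin to injure them. Injury could conceal enlargement in the active-toxin group alone, creating exactly the pattern that sends the laboratory to the partner cells.

The deciding experiment should therefore minimize the dose. Maintain both genotypes at 17°C through development and about eight adult days, which lowers susceptibility. Induce at only 27.5°C for about four days, concurrently with odor or air. Express each volume relative to the air-treated median for that genotype.

Two checks must precede the decision, because these settings have support from just one receptor class and may leave some injury. Blind inspection should reveal no appreciable beading, fragmentation or axon loss; otherwise, increase the age or reduce the temperature or duration. Projection neuron imaging should confirm blocked transmission, since residual release could sustain growth and mislead in the opposite direction. Lost enlargement argues for screening the partners only when the axons are both silenced and intact.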